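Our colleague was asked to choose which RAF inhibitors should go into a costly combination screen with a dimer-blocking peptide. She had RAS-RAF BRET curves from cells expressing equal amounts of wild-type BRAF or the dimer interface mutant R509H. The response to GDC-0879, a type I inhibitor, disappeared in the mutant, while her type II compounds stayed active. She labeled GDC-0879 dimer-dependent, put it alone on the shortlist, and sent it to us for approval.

The shortlist is premature. R509H itself weakens type I binding roughly fivefold while sparing type II binding, so her contrast could reflect drug occupancy. She should first titrate every compound against an ATP-site tracer on both purified kinase domains, keeping protein well below the IC50. Using each protein's own tracer Kd, she can calculate Ki = IC50 / (1 + [tracer]/Kd). Where mutant binding is weaker, she should extend the cellular doses and label the loss confounded. Only compounds with preserved binding and no remaining cellular dimers can be classified either way.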